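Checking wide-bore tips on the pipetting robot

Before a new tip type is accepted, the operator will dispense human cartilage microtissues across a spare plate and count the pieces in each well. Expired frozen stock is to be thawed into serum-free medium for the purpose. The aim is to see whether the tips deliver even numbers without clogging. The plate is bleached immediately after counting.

The plate ends in bleach, so nothing here has to survive. Thawing directly into serum-free medium kills surface cells and leaves poorly staining seams after fusion, which is why tissue meant for culture gets descending serum washes. A piece count needs no such protection.

1. Thaw at 37 °C and transfer directly, since only intact pieces are required.
2. Resuspend gently before dispensing, because settling skews the counts.
3. Record numbers and blockages before bleaching, as these determine acceptance.

Use the ordinary thaw and judge the tips on those records.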